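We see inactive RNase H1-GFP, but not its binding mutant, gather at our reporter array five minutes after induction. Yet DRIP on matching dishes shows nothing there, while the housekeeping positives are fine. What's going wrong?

My best bet is that the hybrids are real but do not survive your DRIP preparation. The binding mutant argues against simple GFP accumulation, while the housekeeping positives only show that long, stable hybrids survive. Hybrids at a freshly induced gene may be short or held by supercoiling, and can collapse once DNA is deproteinized and cut.

Since you already have the tagged sensor, run anti-GFP ChIP-qPCR (R-ChIP) after ten minutes in 1% formaldehyde on the dish. That captures binding before extraction. Use the binding mutant, uninduced cells and an intergenic amplicon as controls. Induce the mutant too, because heavy transcription alone can give spurious ChIP signal.

Instability is only an inference, so also check the reporter's restriction map, since your cocktail may chop each repeat or separate the amplicon from the hybrid. Choose enzymes that leave the transcribed unit intact, lyse directly on the dish, omit RNase A and keep the preparation at or below 37°C.

The next possibility is that the sensor stabilizes what it detects. Inactive RNase H1 can shield hybrids from removal, so fleeting ones accumulate. If your DRIP dishes lack the construct, or only a minority of cells express it, you are comparing different situations.

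Timing and sensitivity could also explain it. A few hybrids across hundreds of repeats make a bright spot, whereas qPCR averages over every copy in every cell. Count the fraction of all cells with a focus and harvest when that peaks. Less likely, the sensor is binding double-stranded RNA from the array, an interaction the binding mutation can also abolish.

To separate these, run DRIP at 0, 5, 15 and 60 minutes, with and without the sensor, using the revised digest, two or three amplicons and RNase H controls. Signal only with the sensor suggests stabilization, signal only later suggests too few stable hybrids at five minutes, and recovery at five minutes in both implicates your original preparation. Alongside, image cells overexpressing active RNase H1, which should weaken a hybrid-dependent focus more than an equally expressed inactive competitor does.

If DRIP stays blank, that still does not rule out hybrids. Native bisulfite on nuclei would then provide sensor-independent evidence of a displaced strand.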